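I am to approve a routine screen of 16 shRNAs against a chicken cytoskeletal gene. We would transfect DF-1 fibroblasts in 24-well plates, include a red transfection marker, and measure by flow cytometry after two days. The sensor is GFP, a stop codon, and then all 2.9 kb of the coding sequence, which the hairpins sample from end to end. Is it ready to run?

One sensor for everybody sounds fair, yet each candidate gets tested in a different part of it. Whenever a readout responds to surroundings as well as to the thing of interest, the surroundings get reported as performance.

I remember this from anisotropy assays, where slower tumbling of a fluorescent probe signals binding. Nucleic acids in lysate raise the reading without any target, probably by thickening the solution.

My unwanted contributor would be the long stretch of RNA between GFP and the later sites. I couldn't guess its direction from the analogy, but in HEK293 cells, inserts of 1.5–3 kb can understate knockdown, and remote sites tend to leave more green. Continued translation after cleavage or altered folding might explain it. If chicken cells behave similarly, I could throw away our best hairpin.

So it isn't ready, because a shared full-length sensor doesn't guarantee a fair ranking. I'll ask for separate fragments of about 400–650 bp, cloned in the sense orientation directly after the stop codon. Each hairpin will meet its own fragment, with empty-vector and non-targeting controls for every construct. I'll also run a few distant hairpins on the long sensor, where they should score lower if my suspicion holds.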